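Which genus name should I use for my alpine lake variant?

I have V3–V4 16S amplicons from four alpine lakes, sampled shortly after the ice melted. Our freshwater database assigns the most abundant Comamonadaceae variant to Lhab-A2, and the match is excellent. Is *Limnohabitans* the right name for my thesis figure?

The label Lhab-A2 stands out, because that tribe apparently includes both *Limnohabitans* and relatives of *Polaromonas*, and mountain lakes can hold either. Even an excellent match inherits any mistakes in the database's alignment and naming.

Collect references covering the whole tribe and long sequences from cultured members of every neighbouring genus, including both of those. Remove the gaps, then align them afresh together with your variant. Compare trees made before and after trimming everything to V3–V4. Use a genus name only if your variant's placement stays supported. Otherwise, give the family and tribe.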